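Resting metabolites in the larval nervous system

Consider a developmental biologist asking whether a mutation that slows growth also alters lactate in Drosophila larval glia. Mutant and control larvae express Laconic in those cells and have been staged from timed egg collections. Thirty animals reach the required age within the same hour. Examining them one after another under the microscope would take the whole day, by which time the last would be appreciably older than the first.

Laconic's signal arises when lactate binding changes the protein's shape and reduces energy transfer from its cyan donor to its yellow acceptor. YFP/CFP therefore falls as lactate rises. Differences in this ratio can outlast brief cold fixation, perhaps because the shape is preserved, so a resting comparison need not wait on serial live imaging.

Support is limited to adult fly mushroom bodies. There, Ldh knockdown raises the γ lobe ratio, suggesting that the enzyme maintains resting lactate. Larval glia need their own validation. Incubate fresh larval brains in PBS with or without 40 mM lactate, then process them exactly as intended for the experiment. Proceed only if lactate lowers the ratio, and use the shift and scatter to choose a sample size.

Dissect the staged animals in PBS, keeping delays short and equal, and immerse each brain in ice-cold 4% paraformaldehyde for one set duration between 30 and 45 minutes. Rinse, mount alike, excite near 458 nm and unmix the background. Compare one ratio per brain for each glial region. The outcome gives the direction of a difference, without establishing concentrations.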